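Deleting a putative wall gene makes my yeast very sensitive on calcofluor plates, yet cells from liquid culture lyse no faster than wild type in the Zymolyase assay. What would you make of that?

I'd suspect a real wall defect that involves chitin more than the glucan network. The results are compatible because calcofluor binds chitin and disrupts assembly in growing cells, whereas Zymolyase lysis depends mainly on beta-1,3-glucan and access through the outer mannoproteins.

I'd consider these explanations, in order:

1. The mutant has extra or misplaced chitin. This is a common compensation for a weak wall, and can increase calcofluor sensitivity while preserving Zymolyase resistance. Stain log-phase cells with about 10 µg/mL calcofluor and compare with wild type at identical exposure, looking for brighter walls or abnormal septa.
2. The wall is adequate until stressed. The gene might support repair or cell wall integrity signalling, which an unstressed culture would barely test. Blot for phosphorylated Slt2 before and after calcofluor treatment. A raised baseline suggests existing wall stress, while failure to respond suggests a signalling defect.
3. The lysis assay is hiding a difference. Stationary cells become resistant, and excess enzyme makes everything lyse quickly. Harvest both strains at OD600 around 0.5, choose a dose that halves wild-type OD in about an hour, and read every five minutes. Include no-enzyme controls and a known sensitive strain.
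4. The phenotype depends on growth conditions. Match medium, temperature and pH between assays, and try Zymolyase on cells taken from young plates.

I'd start with the staining and a tenfold spot series on plain medium, calcofluor, and calcofluor with 1 M sorbitol. Rescue by sorbitol would support a wall integrity problem, and the plain plate controls for slow growth. Add Congo red and 37 °C as further stresses. Use fresh calcofluor plates buffered near pH 6 and kept dark, since the dye precipitates in acid and is light sensitive.

Before assigning a function, confirm that putting the gene back restores resistance. If it does and these tests remain uninformative, measure chitin, glucan and mannan directly.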